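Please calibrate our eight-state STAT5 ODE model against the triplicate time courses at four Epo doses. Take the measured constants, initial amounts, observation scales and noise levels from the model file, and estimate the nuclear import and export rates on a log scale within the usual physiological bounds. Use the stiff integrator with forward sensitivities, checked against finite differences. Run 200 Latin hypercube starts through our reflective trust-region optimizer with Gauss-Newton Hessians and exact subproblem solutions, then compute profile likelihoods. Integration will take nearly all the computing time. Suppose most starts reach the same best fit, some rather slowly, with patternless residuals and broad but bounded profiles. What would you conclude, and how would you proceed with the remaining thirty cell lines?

With only two unknown rates, 200 starts cover the search space densely, so agreement among most of them makes me fairly confident that I have the best fit within the bounds. A narrow, undiscovered basin is possible but unlikely. Faulty gradients could produce false convergence, but the finite-difference check largely removes that worry.

I wonder next whether the slow starts signal trouble. Gauss-Newton omits the curvature associated with the residuals, which can matter along a shallow valley, and broad profiles suggest just such a landscape. Import and export can plausibly compensate for one another. Since the slow runs reach the same answer, they cost time without undermining it. An approximate subproblem solver would save almost nothing, because a two-dimensional solve is trivial beside an integration, and poorer steps could require more integrations. Adjoint sensitivities are also unlikely to help with so few parameters.

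Could the fit be good while the estimates mislead? A structural ambiguity would give flat profiles, whereas mine are bounded, which I take to mean that they cross the confidence threshold inside the allowed range. Patternless residuals across four doses give me no reason to alter the model. Errors in the fixed amounts or scales could be absorbed into the rates, so the intervals are conditional on the model file, but nothing here suggests those measurements are wrong.

I conclude that the calibration has worked and that both rates are identifiable, with modest precision. I would run the remaining thirty cell lines through the same procedure unchanged, reporting each pair of rates with its profile intervals.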